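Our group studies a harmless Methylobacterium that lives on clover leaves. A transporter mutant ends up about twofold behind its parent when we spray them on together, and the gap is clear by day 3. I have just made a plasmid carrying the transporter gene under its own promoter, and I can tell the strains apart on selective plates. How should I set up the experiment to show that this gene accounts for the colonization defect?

The standard choice is one harvest on day 3, but a negative result then would settle little. In leaf competitions with Pseudomonas effector mutants, plasmid rescue can emerge long after the defect, even from a native promoter. That evidence is narrow and may not transfer to your organism, so run your own time course.

First follow the parent's population on clover. Choose harvests during rapid growth, as numbers level off, and well into the plateau. Declare the last one primary, and sow enough plants to reach it. If the mutant's disadvantage is temporary, use the latest time at which it persists.

Mix the parent 1:1 with the mutant, the complemented mutant and an empty-vector mutant in separate competitions. Take at least three replicates per harvest in each of three experiments, and check plasmid retention by plating.

Divide each recovered test-to-parent ratio by the sprayed ratio, and analyze the logs with confidence intervals. If the complemented strain significantly exceeds a still-impaired mutant late on, and the empty vector does not, you have rescue regardless of day 3.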